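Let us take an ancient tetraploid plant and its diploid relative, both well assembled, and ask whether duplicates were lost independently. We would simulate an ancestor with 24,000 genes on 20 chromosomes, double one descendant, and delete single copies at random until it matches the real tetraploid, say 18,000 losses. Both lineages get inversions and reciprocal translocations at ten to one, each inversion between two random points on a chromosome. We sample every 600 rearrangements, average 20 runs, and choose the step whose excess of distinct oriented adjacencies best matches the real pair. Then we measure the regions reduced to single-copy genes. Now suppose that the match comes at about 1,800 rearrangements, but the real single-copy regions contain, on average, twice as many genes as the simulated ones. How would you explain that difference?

We first ask what independent loss allows. With three quarters of the pairs reduced to one copy, runs of single-copy genes average four genes before any rearrangement, and our breakpoints trim that to roughly three. Could our mostly long inversions mislead us if real ones are short? An inversion makes two breakpoints whatever its length, so the calibration should shift only modestly. Even if real rearrangements interrupted no regions at all, we would get back only to four genes, well short of the roughly six observed. We therefore conclude that duplicates were not lost independently: neighbouring genes tended to become single-copy together, as they would if deletions often removed several at once.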